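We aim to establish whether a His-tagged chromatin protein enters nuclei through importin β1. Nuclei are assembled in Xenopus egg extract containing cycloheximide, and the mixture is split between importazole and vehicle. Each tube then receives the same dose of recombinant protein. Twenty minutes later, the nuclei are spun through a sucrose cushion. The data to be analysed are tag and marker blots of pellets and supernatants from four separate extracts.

Compare lamin-normalised nuclear signal directly between the paired tubes from each extract. Calculate N as pellet His signal divided by pellet lamin, and express inhibition as 100 × (1 − N_drug/N_vehicle).

This is sufficient because the cargo supply is set by pipetting. When cells make a cargo from a recently transfected plasmid, importazole sometimes lowers its overall level, and nuclear loss then exaggerates the transport defect. Reports of that effect are inconsistent, so one would include a similarly tagged non-nuclear protein and examine both in whole lysate. Our tubes receive identical doses of finished protein, and translation is blocked in both. There is no production for the drug to suppress, so an expression control is unnecessary.

Before calculating, verify that exposures are unsaturated, nuclei are intact and pellets carry little cytosolic marker. Treat each extract as one replicate, and present the four values with their mean and confidence interval. Consistent inhibition will support importin β1 dependence. The supernatant may gain little visible signal if only a small share of the cargo normally enters nuclei.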